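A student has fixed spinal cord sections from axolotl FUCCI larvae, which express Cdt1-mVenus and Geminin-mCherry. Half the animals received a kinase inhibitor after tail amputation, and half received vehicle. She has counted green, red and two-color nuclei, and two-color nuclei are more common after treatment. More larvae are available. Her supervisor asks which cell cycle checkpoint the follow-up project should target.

**1. Do these counts identify a checkpoint?**

No. Axolotl FUCCI shows both colors at G1/S and again from late G2 through mitosis, so cells could be accumulating at either.

**2. What should she do?**

She should repeat with EdU until fixation, spanning G2 plus M (about nine hours untreated, possibly longer with inhibitor). After setting aside mitoses, she scores unlabeled two-color nuclei as G1/S and labeled ones as G2/M.

**3. What needs checking?**

Results vary between labs, so she should confirm that mitoses are labeled and green-only nuclei essentially unlabeled.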